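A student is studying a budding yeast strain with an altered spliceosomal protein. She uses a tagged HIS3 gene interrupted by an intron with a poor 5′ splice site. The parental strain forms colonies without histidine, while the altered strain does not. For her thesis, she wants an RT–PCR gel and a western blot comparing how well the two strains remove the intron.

**Why might her current plasmid hide the difference?**

A trace of His3 can support growth yet escape detection. Both strains could show mostly unspliced RNA and hardly any protein.

**What should she do first?**

She should make introns of graded strength and examine each in both strains by all three assays.

**Which construct belongs in which figure?**

The weak one illustrates growth. An intermediate one, giving obvious parental product and distinctly less in the mutant, suits the gel and blot. Growth of both strains does not disqualify it.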